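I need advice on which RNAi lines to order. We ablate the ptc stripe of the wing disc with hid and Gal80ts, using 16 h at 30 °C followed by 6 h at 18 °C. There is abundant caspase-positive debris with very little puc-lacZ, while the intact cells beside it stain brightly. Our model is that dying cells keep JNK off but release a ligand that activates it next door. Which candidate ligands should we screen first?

Hold the order until you have checked the pattern behind that model. Cells late in apoptosis lose puc-lacZ, so your long pulse can leave them blank even if they activated JNK.

Add UAS-GFP to the cross. Raise the larvae at 18 °C, give only 6 h at 30 °C, and dissect after 6 h back at 18 °C. Do not skip that wait, as the reporter needs hours to build up. Include discs fixed when the pulse ends and equally shifted discs lacking hid. The hours are approximate and have only qualitative support. Allow more recovery if caspase appears without reporter induction, and trim the pulse if heavy death still leaves only survivors labeled.

If dying cells now carry the reporter, drop the claim that they keep JNK off. Next, locate the labeled survivors. Those with GFP belong to the hid-expressing domain and may need no external ligand. Induction outside the GFP domain would give you much better grounds for a ligand screen, as well as a readout for it.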